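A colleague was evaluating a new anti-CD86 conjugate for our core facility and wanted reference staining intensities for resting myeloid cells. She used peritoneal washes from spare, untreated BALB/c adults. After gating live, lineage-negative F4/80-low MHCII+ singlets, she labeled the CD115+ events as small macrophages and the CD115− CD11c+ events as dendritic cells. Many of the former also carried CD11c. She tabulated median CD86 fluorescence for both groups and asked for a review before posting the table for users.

The table needs another run, because its macrophage median probably describes two lineages. Cells carrying both CD115 and CD11c at this site are partly monocyte-derived and partly apparent conventional dendritic cells. Any CD86 difference between them could shift the macrophage value, while the dendritic cell value omits part of its population. Adding CD64 would leave the mixture unresolved, and CD206 would resolve it incompletely.

She should repeat the surface stain in the cold, then fix and permeabilize for RELMα, placing the cutoff with an equally processed control lacking only that antibody. In every sample, RELMα+ double positives should be merged with all CD115+ CD11c− macrophages. RELMα− double positives should be merged with the CD115− dendritic cells, except for Ly6C+ events, which are likely developing from monocytes. She can then recompute each median from the merged events and note that the cells were fixed.

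Monocytes and CD115− dendritic cells should show essentially no RELMα. Since the evidence for this division is slim, she should verify those controls in her strain and label the reassigned cells as presumptive dendritic cells.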